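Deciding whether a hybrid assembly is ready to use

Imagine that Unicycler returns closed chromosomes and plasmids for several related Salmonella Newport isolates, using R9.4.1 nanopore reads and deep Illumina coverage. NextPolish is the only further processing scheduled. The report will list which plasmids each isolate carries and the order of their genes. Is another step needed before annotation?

No further step is needed. An extra one matters when individual bases count: in Newport genomes assembled like these, running the nanopore polisher medaka before NextPolish lowers final base errors severalfold, despite raising them at first.

This report concerns only plasmid content and gene order. Medaka makes small local edits, which neither add plasmids nor rearrange genes, so it would leave those answers unchanged. Run NextPolish as scheduled, annotate the assemblies and write the report.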